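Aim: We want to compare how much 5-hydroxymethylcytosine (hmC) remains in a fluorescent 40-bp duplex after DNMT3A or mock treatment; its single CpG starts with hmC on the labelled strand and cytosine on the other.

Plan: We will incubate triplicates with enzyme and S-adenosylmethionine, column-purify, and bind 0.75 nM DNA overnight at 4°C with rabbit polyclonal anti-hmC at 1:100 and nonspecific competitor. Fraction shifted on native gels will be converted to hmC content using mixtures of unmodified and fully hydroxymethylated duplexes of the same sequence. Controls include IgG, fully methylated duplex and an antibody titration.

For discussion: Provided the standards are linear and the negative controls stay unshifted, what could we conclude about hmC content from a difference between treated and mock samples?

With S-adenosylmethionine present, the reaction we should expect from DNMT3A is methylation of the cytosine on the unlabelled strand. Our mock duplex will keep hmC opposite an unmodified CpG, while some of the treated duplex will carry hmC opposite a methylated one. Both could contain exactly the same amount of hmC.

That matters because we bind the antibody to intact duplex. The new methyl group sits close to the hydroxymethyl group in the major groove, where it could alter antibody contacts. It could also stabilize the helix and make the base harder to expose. Can we then assume that equal hmC gives an equal shift? We cannot, and we cannot even assume a direction, since a methyl group might add a favourable contact or spoil one. Our curve would report tighter binding as gained hmC and weaker binding as lost hmC.

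The controls leave this open. IgG tests nonspecific binding, and the fully methylated duplex has no hmC whose recognition could be altered. Mixtures of unmodified and fully hydroxymethylated DNA can be perfectly linear while matching neither sample, and the titration helps only if it compares the two forms we actually have.

A difference would therefore show that treatment changed antibody binding, but would not establish a change in hmC content. We should anneal one batch of labelled hmC strand to unmethylated and methylated complements and titrate the antibody against both. Their hmC content is identical, so any gap measures the influence of the opposite strand. For the amount of hmC remaining, we should use nucleoside mass spectrometry of the treated and mock DNA.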